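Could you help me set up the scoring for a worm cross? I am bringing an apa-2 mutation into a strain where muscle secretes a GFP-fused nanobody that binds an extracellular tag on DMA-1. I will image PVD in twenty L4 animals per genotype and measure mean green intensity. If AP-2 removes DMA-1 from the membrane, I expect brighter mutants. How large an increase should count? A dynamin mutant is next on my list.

Don't require an increase, because AP-2 loss dims this reporter in PVD. Most of the green probably comes from internalized receptor, though reduced expression, surface delivery or nanobody supply could also explain the drop. Score green as receptor that is or once was exposed outside the cell.

When you block dynamin, disappearing puncta support an endocytic origin, but surviving puncta don't rule one out.

To learn how much DMA-1 is on the membrane now, use extracellular pHluorin in a preparation the bath can reach, and measure the signal quenched by a brief pulse of membrane-impermeant acid.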